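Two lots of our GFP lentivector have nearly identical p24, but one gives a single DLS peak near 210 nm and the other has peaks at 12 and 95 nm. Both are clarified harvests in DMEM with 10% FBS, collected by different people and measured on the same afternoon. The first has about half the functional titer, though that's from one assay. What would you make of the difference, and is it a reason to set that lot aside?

I wouldn't set it aside on this evidence. My best guess is that the first lot stood in air and turned alkaline. Above about pH 7.4, the calcium in DMEM can aggregate serum protein and vector over a few hours, giving one peak near 200 nm and no free-protein peak. Debris from harvesting is the other candidate, since a little large material can hide small peaks.

The second lot looks normal: the 12 nm peak fits serum proteins, and the 95 nm peak is probably a mix of vesicles, lipoproteins and virions. Aggregation can shift both p24 and titer readings without inactivating the vector, and a twofold titer difference is within the variation between single assays.

I'd check these in order:

1. Measure both lots' pH and compare the collections, including time in air, spin, filter, harvest time, cell condition, and any freezing. Ask about calcium phosphate transfection, since extra calcium speeds aggregation.

2. Repeat the DLS in triplicate alongside a complete medium blank, with identical settings. Make sure both results are intensity distributions, and compare count rates and polydispersity.

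3. Test the pH explanation. Leave samples of the second lot and virus-free medium in air for several hours, with and without about 5 mM EDTA, checking that their pH rises equally. A 200 nm peak that forms only without EDTA supports it.

4. Spin a sample of each lot at 2,000 × g for 10 minutes, pass it through a 0.45 µm PES filter, and remeasure. If the 12 nm peak reappears and titer and p24 hold, it was debris, and you can simply reclarify the lot. If both fall much more than in the other lot, the virus was probably caught up in clumps.

5. Titer both lots on the same plate, before and after that cleanup, with matched pH and standing time, using three or four dilutions in triplicate. Read GFP by flow at 72 hours and calculate from wells with about 2 to 20% positive cells.

A reproducibly lower titer is fine for routine transduction if you dose by functional titer. In future, cap harvests promptly and buffer with 10 to 25 mM HEPES at pH 7.2.

I'd reserve the better lot for sensitive cells or quantitative comparisons, and reject the first only if it's contaminated, toxic or still losing titer.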